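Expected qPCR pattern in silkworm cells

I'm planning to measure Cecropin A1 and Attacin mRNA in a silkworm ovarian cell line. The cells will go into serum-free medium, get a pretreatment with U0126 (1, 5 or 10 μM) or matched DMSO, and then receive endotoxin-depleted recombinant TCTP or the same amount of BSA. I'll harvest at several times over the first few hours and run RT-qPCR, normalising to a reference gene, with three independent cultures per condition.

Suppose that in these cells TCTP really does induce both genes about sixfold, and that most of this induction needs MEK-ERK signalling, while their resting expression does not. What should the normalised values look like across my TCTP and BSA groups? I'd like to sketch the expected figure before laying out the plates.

I'd start by setting BSA plus DMSO to 1 for each gene at each harvest time, so that any drift from serum withdrawal or solvent is shared with the calibrator.

Could U0126 change these transcripts through another target? It can have off-target effects, particularly at higher doses, but to reshape this figure they would have to shift basal expression, the reference gene or induction substantially. At 1 to 10 μM for a few hours, I'd expect MEK inhibition to dominate, and ERK dependence is already part of your premise. BSA plus U0126 would expose a basal shift, while steady reference Ct values at equal RNA input would support the normalisation.

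I'd therefore sketch all the BSA groups near 1, with or without inhibitor. TCTP plus DMSO should rise from 1 to about 6 at the peak for both genes, roughly 2.6 cycles earlier after normalisation, though their peak times may differ. U0126 should lower that peak with increasing dose, as a rough illustration to 3 or 4 at 1 μM, 2 to 3 at 5 μM and 1.5 to 2 at 10 μM. The top doses may overlap if inhibition saturates, and any ERK-independent induction will keep them slightly above BSA.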